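Why might measuring everything reveal less?

A biofilm assay dissolves stain from a well's bottom and from the ring at its air surface. When a treatment increases only the bottom film, a thick ring can leave the sum looking unchanged.

An averaged profile of yeast unstable transcripts shows a shallow dip in DNA packaging at their ends. Separate profiles trace it to a doubtful minority, perhaps misclassified, whose signal the other entries soften.

Both blend a distinctive part into a larger background.

**Exercise**

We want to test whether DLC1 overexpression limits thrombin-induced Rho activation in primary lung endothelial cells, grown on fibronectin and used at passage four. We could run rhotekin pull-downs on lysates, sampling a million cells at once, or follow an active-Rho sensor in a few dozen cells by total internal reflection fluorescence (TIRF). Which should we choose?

**Solution**

Lysis performs the same blending, and sampling more cells cannot undo it. Basal-membrane Rho matches the bottom film or the minority transcripts, while other Rho forms the background. If lung endothelial cells behave like umbilical vein cells, the pull-down will understate inhibition, perhaps to nothing.

Choose TIRF, which isolates the basal plane. DLC1 can block activation there without lowering total RhoA-GTP. Use the relocation sensor dT-2xrGBD, with GFP and catalytically dead DLC1 as controls. Image every 10 seconds, divide each cell's intensity by its prestimulus mean, and compare at 2 minutes across at least three experiments. Inhibition should appear as a flat DLC1 trace beside two rising controls.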